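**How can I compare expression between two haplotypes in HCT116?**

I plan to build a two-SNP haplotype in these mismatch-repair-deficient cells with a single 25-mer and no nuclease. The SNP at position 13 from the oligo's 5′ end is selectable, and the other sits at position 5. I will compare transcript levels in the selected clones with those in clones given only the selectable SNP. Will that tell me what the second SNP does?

First try phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid at position 13. Otherwise, you may be comparing identical genotypes. Repair-deficient mouse embryonic stem cells cut such oligos internally, even with capped ends, and keep the outer change in about one selected clone in ten. Protection makes that about nine. To learn whether HCT116 follows suit, transfect with and without those linkages, count colonies per cell plated, and sequence about 20 each. Use protection if it clearly improves retention with enough clones, stay plain if retention is already good, and measure expression in confirmed haplotypes.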